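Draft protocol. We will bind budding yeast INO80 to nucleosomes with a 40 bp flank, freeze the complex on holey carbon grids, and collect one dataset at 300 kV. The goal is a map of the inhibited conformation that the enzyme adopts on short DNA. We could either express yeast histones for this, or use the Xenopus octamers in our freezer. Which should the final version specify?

Comments. The freezer option gives the enzyme a partner from another species. That can hide an activated state, probably by tilting the enzyme towards rest. On long flanks, yeast INO80 slides Xenopus nucleosomes some 45-fold more slowly and shows no evident structural response to nucleotide, so activation studies call for yeast H2A, H2B and H3.

The harm arises when activation is what you need to see. Your target is the inhibited conformation on a short flank, for which Xenopus nucleosomes are known to be adequate. Expressing new histones would only delay you, so specify the frozen stock.

1. Assemble Xenopus nucleosomes on the 40 bp flank DNA by salt dialysis.
2. Confirm assembly on a native gel.
3. Bind INO80 and add ADP/BeFx, the condition in which this conformation is known to appear, then freeze and collect as drafted.
4. Report the map as the inhibited short-flank state.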